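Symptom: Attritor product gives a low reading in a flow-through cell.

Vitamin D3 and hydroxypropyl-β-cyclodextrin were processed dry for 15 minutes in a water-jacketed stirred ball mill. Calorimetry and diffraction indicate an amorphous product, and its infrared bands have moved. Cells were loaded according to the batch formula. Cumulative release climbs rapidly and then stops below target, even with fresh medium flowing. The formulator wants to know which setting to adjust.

Likely cause: The cells may have received less vitamin than calculated. A jacket controls bulk temperature, but grinding contacts still heat and shear a sensitive compound. Solid-state tests can look excellent after substantial decomposition.

Action: Establish potency before adjusting anything.

1. Quantify intact vitamin by HPLC in replicate extracts of fresh product. Treat an unprocessed blend identically to verify extraction.
2. Express the result per gram of powder and compare it with the formula, correcting for moisture.
3. If it is low, prolong extraction and analyze washings from the tank, arms and media to exclude sticking.
4. Load cells with a mass equal to the desired dose divided by measured content. Afterwards, confirm that collected and retained vitamin account for that dose.
5. For a major loss, make spray-dried and freeze-dried batches and choose by recovery. Simply adding powder also adds any degradants. If the attritor must stay, lower its speed and sample over time to see whether crystallinity vanishes before potency drops.

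Evidence across compounds and mills is sparse, so only your own assay can establish the size of the loss.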